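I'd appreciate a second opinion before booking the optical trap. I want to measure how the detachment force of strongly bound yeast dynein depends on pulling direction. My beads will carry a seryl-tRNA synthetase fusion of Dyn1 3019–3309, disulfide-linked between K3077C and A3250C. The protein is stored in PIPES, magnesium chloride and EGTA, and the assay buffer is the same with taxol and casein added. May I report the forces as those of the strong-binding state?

Use the construct and buffers exactly as you describe, and interpret the forces as strong-state detachment.

That reading goes wrong when a yeast fusion starts at 3015, which shifts the stalk helices into the weak 89:82 register even if the construct is called 85:82. It also falls short when 3019–3309 lacks its cross-link, or loses it to DTT or beta-mercaptoethanol, because the right boundary alone provides only a partial gain.

Your fragment starts at 3019, carries the disulfide, and meets no reducing agent in storage or in the chamber. Under those conditions it reaches full strong binding, with the cross-link roughly doubling the force needed for detachment. It also retains the native stalk, which suits a question about how load reaches the microtubule.

Calibrate the trap as usual, dilute the protein on the beads to obtain single-molecule attachments, and determine each microtubule's polarity. Then pull toward both ends at matched loading rates and compare the force distributions. Go ahead and book the instrument.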